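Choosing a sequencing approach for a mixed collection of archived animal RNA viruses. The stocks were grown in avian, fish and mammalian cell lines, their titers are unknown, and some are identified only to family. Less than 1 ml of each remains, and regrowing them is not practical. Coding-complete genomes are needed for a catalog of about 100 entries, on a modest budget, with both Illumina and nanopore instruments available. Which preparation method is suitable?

I'd use sequence-independent single-primer amplification (SISPA) followed by Illumina sequencing. It is cheap, works with little input and needs no prior sequence. It often misses genome ends, but coding-complete genomes can usually tolerate that.

Thaw each stock once, take 200 µl and refreeze the rest in aliquots. Clarify gently and treat with DNase and Benzonase for 30 to 60 minutes at 37 °C. Skip filtration and ultracentrifugation, which lose scarce material. Omit the Benzonase for stocks that have been repeatedly thawed, since damaged particles no longer protect their RNA. Extract with linear acrylamide instead of carrier RNA, which would be sequenced too, and elute in about 30 µl.

Reverse transcribe with tagged random primers, make the second strand with Klenow, and amplify for about 20 to 25 cycles. For possible dsRNA viruses, first heat the RNA to 95 °C for three minutes and snap-chill it. If the genome type is uncertain, combine heated and unheated portions. Make half-volume tagmentation libraries with unique dual indexes, and aim for 1 to 2 million 150-base read pairs each.

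Pilot a dozen stocks covering all three host groups, and include a blank in every batch. Trim the tags, assemble de novo and search contigs at the protein level to catch divergent viruses. Check segment counts and look for second viruses, because old stocks can be mixed or mislabeled, and may carry BVDV from serum or retroviruses from the cells.

Resequence near misses more deeply if duplication is low, and close small gaps by RT-PCR. For failures, use a low-input total RNA library kit, which costs more but covers more evenly. Add rRNA depletion if host reads dominate, checking that the probes suit birds or fish. Nanopore sequencing of the same SISPA products is better for small, urgent batches, though homopolymer errors need checking for false frameshifts.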